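A host-range survey aims to establish which nematode species a microsporidian parasite can infect. Frozen spores may still infect the usual host yet fail in a barely susceptible one, making the range look too narrow. Storage probably weakens them, whether by freezing or by age.

Chemists measuring oily carotenoid pigments meet something similar. While extracts wait in a chilled instrument tray, the signal can fall steadily, probably because pigment crystallises. In both cases, storage chosen to preserve a sample can diminish the very property being measured.

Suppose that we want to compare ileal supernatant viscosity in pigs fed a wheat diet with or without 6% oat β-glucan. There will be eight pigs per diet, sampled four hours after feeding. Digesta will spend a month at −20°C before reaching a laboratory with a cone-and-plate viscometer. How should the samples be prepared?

Here too, cold storage precedes a test of behaviour, which depends on a material's condition as well as its amount. Like the pigment, β-glucan must be dissolved to register. Freezing probably aggregates it, and gentle thawing can leave essentially its whole thickening effect hidden. The supplement would then seem useless, much as the worm seemed resistant.

Unlike the spores, digesta has a known rescue, which is heat. Thaw, mix, centrifuge at 12,000 × g for 10 minutes, and split the supernatant. Hold one portion, sealed, at 80°C for 10 minutes, then mix and cool it. Measure both at the same temperature and shear rate. Treat controls identically, because heating roughly doubles their viscosity. Report both readings, and take heated supplement minus heated control as the diet's recoverable thickening effect.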